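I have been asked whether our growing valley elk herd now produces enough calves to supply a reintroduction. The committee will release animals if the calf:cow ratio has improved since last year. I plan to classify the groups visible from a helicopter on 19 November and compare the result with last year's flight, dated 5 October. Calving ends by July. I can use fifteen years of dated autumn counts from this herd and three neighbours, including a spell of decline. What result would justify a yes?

My first instinct is that November is the tougher test, since calves can die in those extra 45 days and none can be born. But I will see only part of the herd. In Newfoundland woodland caribou during population growth, later autumn surveys give higher ratios, by roughly 10 calves per 100 cows a month, averaged over herds and years. Little or none of this appears in their later decline. My own hunch is that mothers are slower than other cows to rejoin visible groups. Elk may behave differently, so I need a slope from our own files.

First, I will ask to move the flight to 5 October. That would do more for the comparison than any calculation.

If November is fixed, I will regress the historical ratios on day of year, with a herd term and a linear year trend. I will fit the growing and declining years separately and use the growth slope.

Next, I will multiply both of its 95% confidence limits by 45 days. This is the step that protects the decision, and I will do it even if the slope is nonsignificant. Should the limits be −0.04 and 0.20 calves per 100 cows per day, timing could contribute anything from about −2 to +9. An apparent gain of 7 would then establish nothing.

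For the report, I will express both counts at 5 October, which lies within our sampled dates:

adjusted ratio = observed ratio − daily slope × (survey day − reference day)

I would not count on that single figure being closer to the truth, so I will calculate it at both limits and add the sampling error of both flights to the comparison.

I will recommend releasing elk only if the gain exceeds what timing and sampling error together could produce. Otherwise, the animals stay and I book next year's flight for 5 October.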